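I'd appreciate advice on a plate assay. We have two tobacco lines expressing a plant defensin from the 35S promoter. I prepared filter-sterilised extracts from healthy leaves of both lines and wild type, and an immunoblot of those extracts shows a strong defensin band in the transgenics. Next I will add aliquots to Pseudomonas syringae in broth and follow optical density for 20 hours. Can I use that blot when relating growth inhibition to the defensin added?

Use your existing blot and go ahead with the growth curves. It describes the same extracts that you will pipette into the wells.

Healthy-leaf measurements become unreliable when bacteria are infiltrated into living leaves and the phenotype develops there. Over the following day, a 35S transgene may produce less, the same or more, while an induced native gene can erase its lead in transcript. The outcome varies among laboratories for unexplained reasons, so such work needs its own check against infected controls at the time of scoring. Your bacteria meet only a cell-free extract. No living plant cells remain to alter their expression.

Adjust the extracts to equal total protein and prepare a dilution series of each. Start every test well with the same bacterial density. Include buffer-only growth controls, plus extract without bacteria so that you can subtract background absorbance. Compare each line with wild type at matching dilutions, and repeat with independently prepared extracts. Stronger inhibition by both lines would support an effect of the defensin under these culture conditions.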